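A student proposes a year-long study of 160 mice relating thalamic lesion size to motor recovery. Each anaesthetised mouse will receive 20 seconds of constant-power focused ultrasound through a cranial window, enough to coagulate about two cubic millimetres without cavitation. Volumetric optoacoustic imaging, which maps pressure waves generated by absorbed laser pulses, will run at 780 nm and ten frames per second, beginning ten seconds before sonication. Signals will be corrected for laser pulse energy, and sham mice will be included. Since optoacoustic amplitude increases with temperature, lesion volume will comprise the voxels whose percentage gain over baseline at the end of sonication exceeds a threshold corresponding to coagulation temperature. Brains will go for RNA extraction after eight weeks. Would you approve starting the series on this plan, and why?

The number entered for each mouse will be a count of voxels that brightened by more than a set percentage. For that to be lesion volume, brightness must follow temperature, and temperature at twenty seconds must predict tissue death. Amplitude is the product of local light fluence, absorption and the efficiency of converting heat to pressure. The thermometer relies on that efficiency rising predictably while the other two hold still.

Laser drift could break this, but pulse energy is corrected. Bubbles could, but the exposure avoids cavitation, and ten frames per second is ample for such slow heating. Death depends on time as well as temperature, though a fixed exposure makes a single threshold a tolerable approximation.

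That leaves coagulation itself. From known tissue optics, the main absorber at 780 nm is haemoglobin, and coagulation stops flow, alters haemoglobin, increases scattering and changes the conversion efficiency. The calibration therefore becomes unreliable at about the temperature being sought. A destroyed voxel could brighten sharply because its blood has clotted, or dim because it holds less blood and receives less light. Shams undergo none of this, so they cannot correct it.

Could the threshold work anyway? If coagulation only added signal to voxels already above it, the outline might be right despite wrong temperatures. But nothing here establishes that direction. A core that falls back below threshold by the final frame would be counted as spared, while surviving tissue with dilated vessels could be counted as dead. Since every mouse receives the same exposure, true size differences may be modest, and these errors could scramble even the ranking. RNA extraction then removes any chance of finding out.

I would not approve the series yet. First sonicate about eight mice, spanning smaller and larger lesions, record through cooling, and compare the proposed maps with registered histology a day or two later. I am confident that the measure needs this test, though unsure which way it will err. Start the 160 once this rule, or a revised one, predicts the actual lesions.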